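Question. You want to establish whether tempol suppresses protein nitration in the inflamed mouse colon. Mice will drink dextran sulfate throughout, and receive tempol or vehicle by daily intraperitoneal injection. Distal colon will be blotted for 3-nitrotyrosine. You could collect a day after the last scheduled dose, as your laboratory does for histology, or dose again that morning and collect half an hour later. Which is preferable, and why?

Model answer. Sick mice may drink unevenly, but that cannot vary their tempol dose, because it is injected.

The real distinction is how long the system has to recover before being observed. Once a stimulus loses its hold, opposing processes can restore the starting state, and a delayed reading mostly describes that restoration. In human vision, a motion illusion briefly narrows the pupil, but a recording scored only after the first second can suggest nothing except dilation.

A next-day colon sample resembles that shortened recording. Tempol is short-acting, while the irritant keeps driving inflammation, so any fall in nitration may have been reversed. Equal lanes could then be misread as evidence that the drug never acts in the gut.

There is a specific reason for suspicion. In mouse skin inflamed with imiquimod, 3-nitrotyrosine does not record cumulative protection: it declines within 30 minutes of tempol and recovers by 24 hours, even though macrophage influx is reduced. Prefer the extra dose and half-hour collection, with identically timed vehicle injections and immediate freezing. Because the colon's timing may differ, first pilot that interval alongside an intermediate and a pre-dose collection, and confirm that colitis raises the signal above healthy levels. If suppression is transient, the groups should separate early and converge by the next dose.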